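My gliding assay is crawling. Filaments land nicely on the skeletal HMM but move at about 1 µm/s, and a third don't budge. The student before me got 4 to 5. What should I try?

My best bet is dead HMM heads, which grip actin without cycling and cause both slow and stuck filaments. Check the temperature first, though, because a cool slide alone could explain much of the speed loss.

1. Remove dead heads just before use. Mix HMM with a molar excess of F-actin and 1 to 2 mM MgATP, spin at about 100,000 g for 20 minutes at 4 °C, and keep the supernatant.
2. Block those that remain. After HMM and BSA, add about 1 µM sheared unlabelled actin for two minutes, flush with ATP, then wash twice without ATP before adding labelled filaments.
3. Run at 30 °C, or whatever your predecessor used, measured at the slide. An unheated oil objective draws heat away.
4. Make fresh motility buffer at pH 7.4 with 2 mM ATP, 4 mM MgCl2, 25 to 50 mM KCl, 10 mM DTT and oxygen scavenger. Add the scavenger last and seal the chamber, since glucose oxidase acidifies buffer exposed to air.
5. Use fresh nitrocellulose coverslips and compare 50, 100 and 200 µg/mL HMM.

Smooth but slow movement after cleanup points to temperature or buffer, while slowing only where you have illuminated means photodamage. If filaments still stall, prepare fresh HMM. Aim for at least 80% moving smoothly before comparing speeds.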